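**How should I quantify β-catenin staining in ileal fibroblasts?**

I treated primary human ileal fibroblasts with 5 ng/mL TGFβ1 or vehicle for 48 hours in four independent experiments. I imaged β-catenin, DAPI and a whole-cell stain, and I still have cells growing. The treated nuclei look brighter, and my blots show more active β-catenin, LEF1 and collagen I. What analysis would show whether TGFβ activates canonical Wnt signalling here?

**Best answer**

Measure the nuclear:cytoplasmic ratio in each cell. TGFβ can raise β-catenin throughout a fibroblast without activating Wnt transcription, and the nucleus then brightens along with everything else. Dividing by the cytoplasm cancels a proportional rise. Your blots cannot settle this, because active β-catenin, LEF1 and collagen I, like TCF7, can all increase under TGFβ without pathway activation.

1. Run vehicle and TGFβ alongside secondary-only coverslips and a positive control, such as APC siRNA with a non-targeting partner. Real activation stabilises cytoplasmic β-catenin too, so you need to see how far your ratio can move.
2. Outline nuclei using DAPI and cells using the whole-cell stain. The cytoplasm is the cell minus its nucleus.
3. Record mean β-catenin intensity in both regions, and obtain each region's background from secondary-only cells.
4. Calculate **(nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background)** cell by cell. Leftover uniform background drags ratios towards one, particularly in dim cells.
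5. Summarise each condition within each experiment, then compare your four TGFβ and vehicle pairs.
6. Present both compartment intensities next to the ratio.
7. If TGFβ changed cell spreading, repeat the calculation with a perinuclear cytoplasmic ring and see whether it agrees.

A rise in both nuclear intensity and the ratio, as expected after APC knockdown, supports activation. If both compartments brighten but the ratio holds or slips, report accumulation without nuclear enrichment.

The evidence for this approach rests largely on one cell line and time point, and other labs' results are mixed, so TGFβ could activate the pathway in your cells. Confirm your reading with AXIN2 expression or TOP/FOP under matched serum conditions. There is no established cutoff, and sensitivity to weak, brief or ligand-driven activation is uncertain. The ratio also says nothing about noncanonical signalling and can miss transcriptional inhibitors such as ICG-001.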